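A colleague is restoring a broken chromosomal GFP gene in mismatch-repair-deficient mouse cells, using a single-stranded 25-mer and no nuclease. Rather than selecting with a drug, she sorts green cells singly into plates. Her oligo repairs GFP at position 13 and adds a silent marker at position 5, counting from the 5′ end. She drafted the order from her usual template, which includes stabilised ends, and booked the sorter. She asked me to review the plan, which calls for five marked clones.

The usual way to stabilise an oligo is to put phosphorothioates at its ends, but that guards against enzymes working in from a terminus. Here the first six to eight nucleotides are apparently removed by an endonuclease after annealing. A cut inward of position 5 releases the marker along with its protected end, while the remainder still repairs GFP. Sorting for fluorescence is as blind to this as drug selection, so perhaps only one green clone in ten would be marked.

I recommended these changes.

First, move the protection to linkages 5–6, 6–7 and 7–8, and make every other linkage a phosphodiester. This is the decisive change, and it should let most green clones keep the marker. The block must start at the marker itself. Placed between 8 and 11, it would leave cleavable bonds in the gap, and she should expect to lose about half.

Second, make position 13 a locked nucleic acid and keep position 5 as ordinary DNA. A locked base or acridine at the 5′ tip might yield more edited cells, but it would hardly alter the marked share. A locked base on the marker itself is the remedy for a change in the 3′ arm.

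Third, run a pilot with protected and unprotected oligos. The placement rule comes from one position in one reporter, and the enzyme is unidentified. For each oligo, she should multiply green clones recovered per input cell by the sequenced fraction p carrying both changes, then compare the products.

Fourth, transfect plenty of cells, since the extra mismatch reduces yield even in this background.

Finally, choose n so that Binomial(n, p) gives at least five marked clones with 95% probability. Ten sequenced clones suffice if p is 0.7 or better. She should sort extra wells for spares and for cells that fail to grow, and should not assume the design transfers to repair-proficient cells.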